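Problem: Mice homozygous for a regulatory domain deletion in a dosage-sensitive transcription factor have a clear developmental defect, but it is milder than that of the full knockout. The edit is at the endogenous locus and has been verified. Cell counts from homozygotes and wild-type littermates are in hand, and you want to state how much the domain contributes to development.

These counts arise from both the activity of each molecule and the number of molecules present. Deleting a regulatory domain can double or triple the protein, possibly by weakening self-repression, so even an obvious defect may be partly compensated. Breed deletion-over-null mice alongside homozygotes, ideally from the outset. Stain stage-matched cells for a retained region and, using geometric mean fluorescence, calculate (mutant − null)/(wild type − null). Make the genotype nearest one your main comparison with wild type, and include null heterozygotes to control for reduced dosage. The evidence comes from one factor, so measure every allele.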